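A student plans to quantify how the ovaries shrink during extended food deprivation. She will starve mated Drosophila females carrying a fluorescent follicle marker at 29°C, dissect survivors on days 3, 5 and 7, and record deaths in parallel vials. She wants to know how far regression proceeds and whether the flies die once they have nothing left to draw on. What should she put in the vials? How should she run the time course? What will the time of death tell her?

**What should go in the vials?**

Most people would reach for agar made with phosphate-buffered saline (PBS), since it supplies water and no food. That choice could cost her the last dissections. In at least one laboratory genotype, females starved at 29°C die earlier on PBS than on mineral agar, where they last up to about ten days.

She should make 2% agar with the ions, trace metals and acetic acid buffer of the chemically defined holidic diet, starting from the published mineral amounts. She leaves out sugars, amino acids, lipids, lipid-related metabolites, nucleic acids and vitamins. The buffer contributes 10 kcal per litre of finished medium, which does not account for most of the extra survival.

**How should she run the time course?**

She keeps 15 mated females per vial at 29°C and 65% humidity, moves them to fresh vials every second day and counts deaths twice daily. She dissects fed females for a baseline, then survivors on days 3, 5 and 7. If the line is sensitive to starvation, she also samples by day 2.

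Her marker line may respond differently, so she first divides one batch between mineral agar and PBS agar, both at 2%, with a few vials of 15 on each. She adopts mineral agar if it extends survival and otherwise retains PBS.

**What will the time of death tell her?**

It tells her how long these females endure on that medium. Because the medium itself can shift survival, death does not establish that their stores were empty, even on mineral agar. Nor would earlier death on PBS establish that fuel remained, since the flies might have spent it faster. To answer her second question, she will collect dying females and assay their triglyceride and glycogen alongside the fed baseline.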